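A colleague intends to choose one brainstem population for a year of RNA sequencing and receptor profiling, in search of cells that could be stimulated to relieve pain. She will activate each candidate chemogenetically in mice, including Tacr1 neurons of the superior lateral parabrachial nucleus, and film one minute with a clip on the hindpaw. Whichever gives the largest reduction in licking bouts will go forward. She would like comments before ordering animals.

The parabrachial Tacr1 group is what stands out. Activating those cells lowers bouts during a pinch while making mice shake almost twice as long and lick for minutes afterward. Her rule could award a year of work to a population that heightens the response. Silencing the same cells lowers bouts too, so the ranking can't be read as pain relief. It isn't established that her other candidates behave this way, but all should face the same test.

She should add shaking time to the selection rule and stop ending the videos at removal. I would keep the 60-second pinch, never exceeding 70, add a baseline after dosing, and start with five minutes of recovery footage, making sure that covers the controls' return to normal. With clip experience matched, a blinded scorer should tabulate shaking, licking time, bouts, escapes and freezing by period.

Extra shaking need not mean extra pain, as it may be an attempt to dislodge the clip. It disqualifies a candidate either way. I recommend ranking only populations whose activation spares movement and raises none of shaking, escape, freezing or later licking.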